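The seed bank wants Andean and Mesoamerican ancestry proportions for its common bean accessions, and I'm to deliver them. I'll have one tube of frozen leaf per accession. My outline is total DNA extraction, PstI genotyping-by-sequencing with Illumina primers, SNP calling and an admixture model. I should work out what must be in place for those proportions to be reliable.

The model needs well-covered nuclear SNPs, and with so little tissue my most important choice comes at extraction. Bean mitochondrial DNA can leave this kind of library dominated by a product of about 90 bp. If I extracted everything and then chased it as dimer, I'd have spent my leaves on DNA that still held the template.

I'll therefore begin with spare plants, and view their libraries unsized, next to no-template and adapter-only reactions. No dominant short band means my outline can stay. A band confined to the bean libraries means changing the preparation for the collection.

In that case, each ground sample goes into 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. After 10 minutes at 200 g, I'll pour off the supernatant and extract what remains. PCR will alternate between 95°C and 72°C, with primers long enough to bind there. The evidence supports these changes as a pair, so I won't drop either. I'll sequence the 200 to 500 bp fraction and fit ancestry to those genotypes.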